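Beads carrying DNA designed to catch lead also catch cadmium and cobalt in dilute buffer. The DNA backbone and bead offer many indiscriminate binding sites, so the captured metal overstates specific recognition.

Molecular tweezers, compounds that block protein interactions, can stick to assay beads. Real inhibitors then look inactive, and whichever compound stays dissolved looks best. In both cases, a supporting solid helps decide the result.

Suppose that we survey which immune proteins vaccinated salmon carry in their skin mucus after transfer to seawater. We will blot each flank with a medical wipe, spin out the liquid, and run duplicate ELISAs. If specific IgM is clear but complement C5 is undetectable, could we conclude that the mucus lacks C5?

Here too, dilute molecules pass over a large surface, whose many weak contacts can hold some of them back.

- The beads correspond to the wipe.
- The sticking tweezers correspond to C5, which the wipe probably binds.
- The compound that stays dissolved corresponds to IgM.

Because we measure the liquid, the error runs downwards, and C5 that is present could be declared absent.

Good IgM recovery cannot vouch for another protein. In salmon mucus, wipes preserve specific IgM but lose C5, gauze does the reverse, and cotton loses both. Split scraped mucus into 300 µL portions, spin them through filters with each material or with none, and assay both targets. Repeat the C5 survey with whichever material best matches the control, expecting gauze.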